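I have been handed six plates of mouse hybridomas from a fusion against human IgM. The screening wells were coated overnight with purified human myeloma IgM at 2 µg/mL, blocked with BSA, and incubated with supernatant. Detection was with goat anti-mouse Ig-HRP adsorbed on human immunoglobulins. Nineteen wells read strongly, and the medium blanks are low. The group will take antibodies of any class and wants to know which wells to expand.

Polyclonal anti-human IgM can bind mouse IgM even after adsorption on mouse Ig, probably because the two μ chains share epitopes and the adsorbent is mostly IgG. When such a serum is the capture layer of a sandwich, an anti-mouse Ig conjugate can light up any well that secretes IgM. In that format I would add protein G-HRP detection on plates coated with F(ab')2 capture antibody.

Here, though, the purified antigen went straight onto the plastic. There is no capture serum to hold on to mouse IgM, so that artifact cannot occur. The anti-mouse Ig conjugate is the right detector, particularly as the group welcomes every class. I can treat the nineteen wells as ordinary primary hits and follow the usual routine.

1. I will move all nineteen cultures into 24-well plates before they overgrow, and freeze a backup of each once there are enough cells.
2. I will repeat the same ELISA with fresh supernatant on coated wells and on wells that have only been blocked. A known mouse antibody against human IgM will be the positive control, with medium and irrelevant mouse antibodies as negatives. Anything that binds BSA or plastic gets dropped.
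3. I will test the remaining wells on a second purified human IgM and on human IgG. That will show whether they recognize IgM generally, something peculiar to this myeloma protein, or a shared feature such as a light chain.
4. I will subclone the specific wells by limiting dilution and rescreen the colonies in the same way.
5. I will isotype the clones to plan their purification, and confirm binding on IgM-positive and IgM-negative cells.

My answer to the group is that the screen stands as run and that expansion can begin today.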